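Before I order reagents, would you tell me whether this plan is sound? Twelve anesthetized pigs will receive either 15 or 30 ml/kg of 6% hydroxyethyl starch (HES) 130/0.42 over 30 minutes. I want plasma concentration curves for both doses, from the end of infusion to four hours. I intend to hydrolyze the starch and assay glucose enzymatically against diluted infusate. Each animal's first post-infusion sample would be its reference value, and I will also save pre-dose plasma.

Change to a total-glucose measurement at every time point, above all for the sample you want as a reference. As written, the plan risks understating both curves from their peaks onward.

Your enzymes respond only to unsubstituted glucose, so starch that is more substituted than your standards reads low. At either dose in pigs, the enzymatic figure can be around a fifth under the total-glucose figure when infusion finishes, and a gap remains four hours later. This is probably because lightly substituted starch is broken down and lost first, mostly during those 30 minutes. Whatever the cause, metabolism has begun before your first draw, so don't use that draw to prove agreement or to scale one assay to the other.

Here is a workable sequence.

1. Prepare infusate standards, pre-dose blanks and cold plasma spikes covering both dose ranges. Process the spikes immediately.
2. Add 0.5 ml of 35% KOH to 1 ml of sample and boil for 60 minutes.
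3. Precipitate with 12 ml absolute ethanol, ice for 60 minutes, and spin at 3000 rpm for 60 minutes.
4. Hydrolyze the pellet by boiling in 5 ml of 2N HCl for 50 minutes. Once it is cool, add 5 ml of 2N NaOH and filter.
5. Mix 0.5 ml with 5 ml of 0.6 M o-toluidine in acetic acid, boil for 20 minutes, cool, and read at 405 nm. Use a fume hood, since the reagent is toxic and the acid is hot and concentrated.

The case for this assay's greater accuracy rests on its counting substituted glucose, and it could have interference or nonlinearity of its own. Run both assays on the spikes and on a few pigs' pre-dose, end-of-infusion and final samples. High blanks or mismatched spikes mean you have calibration or interference to fix. If the assays part only after dosing, report total glucose throughout.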